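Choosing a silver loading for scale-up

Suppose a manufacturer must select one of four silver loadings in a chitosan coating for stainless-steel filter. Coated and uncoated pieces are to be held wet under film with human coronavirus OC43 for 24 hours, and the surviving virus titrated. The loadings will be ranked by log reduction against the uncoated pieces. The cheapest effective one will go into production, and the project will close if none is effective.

Bare stainless-steel filter itself lowers recoverable OC43 by about 4.5 log in 24 wet hours, so even an active coating can score zero against it. Incubate inert plastic alongside, where decay is under 1 log. In mean log₁₀ titres, plastic minus bare gives the steel's effect, and bare minus coated gives the improvement. Report plastic minus coated as a nonstandard, whole-article figure. These coatings are likely to have masked wet activity, though coated titres as high as plastic's would overturn that view. Advance a loading for wet use only if it beats bare steel.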